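A hearing researcher would naturally assume that a gene driven by the neuronal synapsin promoter will be expressed only in neurons. Yet delivered into the newborn gerbil's cochlea, it can light up most inner hair cells too, possibly because the local dose is high. Thin sections contain so few hair cells that this is easily missed.

A food microbiologist similarly reads one PCR pattern in Listeria as meaning lineage I. But some lineage III strains carry the same marker gene, and that lineage can be common in fruit packinghouses, so lineage I gets overcounted. Both researchers are trusting a label among candidates it was never adequately tested against.

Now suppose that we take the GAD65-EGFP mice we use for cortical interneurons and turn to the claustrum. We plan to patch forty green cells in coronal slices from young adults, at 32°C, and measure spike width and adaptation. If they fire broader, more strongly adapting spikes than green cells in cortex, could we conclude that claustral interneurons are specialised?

Once again, one label decides membership in unfamiliar territory, and anything else that carries it will lend the group its properties. Our transgene corresponds to the promoter or the PCR marker, and the claustrum to the cochlea or packinghouse. The uninvited members would be excitatory neurons, whose broad, adapting spikes could produce the entire supposed specialisation.

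For the claustrum, this is only a suspicion. But in the basolateral amygdala, about a third of this line's green cells appear to be principal neurons, despite its selectivity in cortex. That estimate rests on one antibody, and nobody knows the cause.

So we could conclude only that green cells differ. To go further, survey claustral sections from several mice for the excitatory transcript Slc17a7 and the inhibitory transcript Gad1. A selective reporter should mark almost no excitatory cells. Then fill every patched cell, look for sparsely spiny dendrites and boutons containing the GABA transporter VGAT, and make the comparison with confirmed interneurons, reporting the others separately.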